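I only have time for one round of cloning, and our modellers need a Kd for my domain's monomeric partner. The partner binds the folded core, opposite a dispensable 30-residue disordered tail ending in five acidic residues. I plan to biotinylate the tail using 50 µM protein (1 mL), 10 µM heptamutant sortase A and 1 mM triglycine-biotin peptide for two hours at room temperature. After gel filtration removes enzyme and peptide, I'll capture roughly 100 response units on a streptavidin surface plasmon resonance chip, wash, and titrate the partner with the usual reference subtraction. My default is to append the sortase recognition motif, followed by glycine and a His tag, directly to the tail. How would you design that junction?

The first requirement is that sortase can reach its motif. Thirty disordered residues already provide a flexible spacer, so an added linker would contribute little. The five acidic residues lie upstream of LPETG, outside the sequence the enzyme chiefly recognises. Any weak calcium binding by them is irrelevant because the heptamutant is calcium-independent, although an electrostatic effect on rate remains possible.

Cleavage then releases the His tag and leaves the domain joined to sortase as a thioester. This intermediate can react with triglycine-biotin, water, the released tag or a protein amine. At 1 mM, the peptide is in twentyfold excess over both the protein and any released tag, which favours labelling. An accessible N-terminal glycine, if present, could allow some cyclisation or oligomerisation, and repeated cleavage of the product could allow some hydrolysis. These routes cost yield, but they leave mainly unbiotinylated material that washes off streptavidin, as does unreacted protein.

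The yield needed is very small. The reaction contains 50 nmol of domain, whereas 100 response units represents about 0.1 ng per mm², or roughly 10 fmol per mm² for a 10 kDa protein. Even 1% conversion supplies 500 pmol, enough for 50 mL of a 10 nM capture solution. A substantial slowing by the acidic residues would therefore be tolerable.

Free biotin peptide could compete for the surface, and residual sortase could cut the regenerated motif, but gel filtration removes both, and this capture level uses only a small share of the chip's capacity. Washing further clears any trace enzyme before titration.

Once captured, the domain is tethered through a dispensable tail on the face opposite the binding site, so the junction is not expected to obstruct binding. The partner is monomeric, which excludes avidity, and the fitted Kd depends on its concentration rather than on the fraction of domain originally labelled.

The default junction is therefore suitable. Clone the tail followed directly by LPETGGHHHHHH and a stop codon, with no added spacer, and label as planned.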